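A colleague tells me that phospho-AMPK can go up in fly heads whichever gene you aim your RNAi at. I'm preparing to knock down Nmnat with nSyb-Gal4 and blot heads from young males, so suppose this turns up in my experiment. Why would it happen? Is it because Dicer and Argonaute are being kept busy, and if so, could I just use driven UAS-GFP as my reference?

The effect is real in your system. Hairpins expressed with nSyb-Gal4 typically give two to three times the driver-only signal, including a hairpin with nothing to silence in the fly. The same kind of construct left undriven does not, so the trigger is Gal4-driven expression.

Your explanation is plausible but unproven. Heavy expression of any UAS transgene might have the same result, and the steps connecting expression to AMPK remain unresolved. That means you can assume neither that GFP is inert nor that it mimics a hairpin.

Fortunately, the right control works whatever the mechanism. Cross nSyb-Gal4 to a non-targeting hairpin in a background matched to the Nmnat line, and blot it with the knockdown and your usual controls. If you are curious about GFP, compare about six samples each of driven GFP, the driven non-targeting hairpin and driver-only flies. That will tell you whether your overexpression experiments need a driven neutral control too.

For Nmnat, use the non-targeting hairpin as your reference, and accept only a rise that clearly exceeds it.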